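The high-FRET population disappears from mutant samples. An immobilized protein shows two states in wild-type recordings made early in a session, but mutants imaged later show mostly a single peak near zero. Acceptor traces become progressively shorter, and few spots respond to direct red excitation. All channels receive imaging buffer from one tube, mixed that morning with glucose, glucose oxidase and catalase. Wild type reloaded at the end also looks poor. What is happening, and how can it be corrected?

The imaging buffer has most likely acidified. Glucose oxidase produces gluconic acid whenever oxygen gets in, so a tube mixed in the morning can drop substantially in pH and lose its protective effect. The acceptors then bleach quickly, leaving a donor-only peak near zero. Because wild type also fails late, these recordings say nothing reliable about the mutants.

Check the old tube with pH paper, then image wild type in a new channel with fresh buffer, since bleached acceptors won't recover.

From now on, add the enzymes just before each channel is imaged, seal the ports and replace the buffer every 30–60 minutes. A usual mix is 0.8% glucose, 1 mg/mL glucose oxidase, 0.04 mg/mL catalase and 2 mM Trolox in 50–100 mM Tris at pH 8, if the protein tolerates it. For long sessions, pyranose oxidase with catalase keeps the pH much steadier.

If fresh buffer doesn't help, replace the enzyme stocks, especially the catalase, because peroxide damages the dyes. Then check red laser power and try a freshly thawed protein aliquot.

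Repeat the mutants in shuffled order with wild type at both ends of the session, counting only molecules whose acceptor responds to red excitation.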